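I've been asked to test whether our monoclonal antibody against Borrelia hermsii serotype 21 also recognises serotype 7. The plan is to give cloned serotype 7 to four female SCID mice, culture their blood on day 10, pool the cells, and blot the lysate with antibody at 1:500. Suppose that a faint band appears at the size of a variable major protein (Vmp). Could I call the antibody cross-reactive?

The lysate would be named for what went into the mice, many generations before the harvest. All that supports the name is that nothing in between attacks the original type.

But when cells change spontaneously, sparing the founder doesn't stop variants from arising. They accumulate beside it, and because the founder is still there, the population can pass for unchanged.

Here the change is gene conversion at the vmp expression locus, which needs no antibody. My faint band could be weak binding to the founder's protein, or strong binding to a minority of switched cells. I might reject a perfectly specific antibody. Multiplying switching rate by generations suggests a few percent of variants at most, but mixtures show up more readily than that implies, and nobody knows why.

So I couldn't make the claim. The evidence is thin, but I should expect most day-10 cultures from SCID mice to be mixed, even by routine typing. I'll keep DNA from the typed inoculum and pilot an earlier harvest with minimal outgrowth. Day 3 is my starting point, though the evidence that switching is undetectable then comes from immunocompetent mice. For each culture separately, I'll amplify the expression locus, run cut and uncut product beside the inoculum's, and check the sequencing trace for overlapping peaks before pooling. Since even a small minority could give a faint band, I'll settle specificity on recombinant serotype 7 protein.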